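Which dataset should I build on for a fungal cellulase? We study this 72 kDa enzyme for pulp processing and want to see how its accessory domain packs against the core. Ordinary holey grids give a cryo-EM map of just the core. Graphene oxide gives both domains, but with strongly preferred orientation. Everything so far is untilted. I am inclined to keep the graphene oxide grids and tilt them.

Such pairs of maps can arise when most molecules in open holes partly unfold at the air–water interface, while graphene oxide protects them but holds them on one face. Alternatively, the support may stabilize a naturally disordered domain. Either way, averaging reports the majority, so your open holes could still contain complete enzymes at other angles.

Look for those first. Take all the open-hole particles, including discarded ones, and exclude the abundant core-only classes. Rerun 2D classification with a higher class count, repeating until you find no further two-domain views. Save even sparse classes with both domains and secondary structure. Trust this selection over 3D classification, which can leave the forms mixed.

If the angles complement your supported data, combine the intact particles, deduplicate and refine. If you need more, collect untilted in thin ice, using micrographs needed = particles needed ÷ intact particles per micrograph.

This rests on experience with one protein, so check your yield. Should no new views turn up, pilot a 30–35° tilt. Despite the signal loss, it sometimes works for enzymes this small.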